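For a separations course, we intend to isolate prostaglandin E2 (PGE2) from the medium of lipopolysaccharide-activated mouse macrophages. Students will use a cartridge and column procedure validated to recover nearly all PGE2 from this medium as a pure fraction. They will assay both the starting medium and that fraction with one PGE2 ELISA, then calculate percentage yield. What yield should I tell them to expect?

Most people would fret about losses on the cartridge, but your validation covers those. Look instead at the denominator, where a reading from a crude mixture stands for a single constituent. If other constituents add to it, you begin with more on paper than you have in the tube.

Something similar happens when gut bacteria ferment digested food. Acids carried in with the food are scored as bacterial products, because the water control never contained them.

Your starting medium holds PGD2, thromboxane and other cyclooxygenase products, which may add to the antibody's response. Purification discards them. The apparent yield could therefore fall well short, and students would be blamed for losing PGE2 that never existed. I can't predict by how much.

An ELISA marketed as PGE2-specific can overestimate in these supernatants, probably by recognising those relatives. Since other labs report mixed results, check your batch before the course. Snap-freeze aliquots, and have a facility measure one by liquid chromatography with tandem mass spectrometry. Ask them to add 2–3 ng of deuterated PGE2-d4 per mL before extraction and confirm that PGD2 elutes separately. Compare their result with your kit's, and if the kit reads higher, give students the facility's concentration as the starting value.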